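A test misses real activity when its signal needs something further to happen.

Mouse tumour cells can take up a cancer-treating adenovirus yet neither glow with its reporter nor die. Infection stalls after the early genes, so a screen that relies on later events rejects cells the virus has entered.

Enzymes that activate amino acids are often assayed by an isotope exchange that requires their reaction to reverse. A working enzyme can appear dead, probably because it hardly runs backwards. Both screens demand more than the event being sought.

Exercise.

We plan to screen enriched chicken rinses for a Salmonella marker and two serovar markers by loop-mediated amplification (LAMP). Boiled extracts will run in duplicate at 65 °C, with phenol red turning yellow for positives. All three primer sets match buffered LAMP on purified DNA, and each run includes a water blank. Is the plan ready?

Solution. Here too, the signal lies a step beyond the event, and anything that stops short scores as absent. Copying DNA corresponds to viral entry or amino acid activation. Acidifying the tube enough to turn the dye corresponds to late infection or reversal. Contaminated chicken could therefore pass.

The plan is not yet ready. With xylenol orange in shrimp extracts, one primer set can amplify without changing colour despite performing well on purified DNA. For chicken and phenol red, that is a suspicion to test. Spike target-free samples in replicate with 1 to 10,000 colony-forming units in tenfold steps, then enrich and extract normally. For every target, compare colour, a gel of the same reactions, and qPCR. In Salmonella-positive samples, confirm colour negatives by qPCR for any target that lags or remains unvalidated.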